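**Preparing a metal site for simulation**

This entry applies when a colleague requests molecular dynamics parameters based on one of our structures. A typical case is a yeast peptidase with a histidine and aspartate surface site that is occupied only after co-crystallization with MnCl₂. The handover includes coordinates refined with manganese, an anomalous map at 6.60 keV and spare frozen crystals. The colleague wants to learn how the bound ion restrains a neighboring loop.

1. Establish the element before fitting parameters. Stray zinc can dominate a site that requires MnCl₂, and every trajectory would inherit the wrong ion.
2. Record emission spectra near 12 keV from crystals grown with and without the salt, because these reveal candidate metals.
3. Scan and bracket each candidate's edge at low dose on one crystal, always including zinc. Use 6.50/6.60 keV for Mn, 9.60/9.70 for Zn and, if present, 7.07/7.17 for Fe. This step matters most, since a manganese signal cannot exclude other occupants.
4. Calculate anomalous maps with common phases and resolution. Noise varies between datasets, so use A = f″(S) × site peak / mean sulfur peak, with f″(S) of 0.8 for the Mn pair and 0.4 for the Zn pair.
5. Divide the rise in A across each of those edges by 3.4 to estimate occupancy. Weak sulfur peaks make this rough.
6. Parameterize a single metal only if adequate data show no competing jump. If both jump, simulate each separately, because the crystal contains both states. Without these data, label the model provisional.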